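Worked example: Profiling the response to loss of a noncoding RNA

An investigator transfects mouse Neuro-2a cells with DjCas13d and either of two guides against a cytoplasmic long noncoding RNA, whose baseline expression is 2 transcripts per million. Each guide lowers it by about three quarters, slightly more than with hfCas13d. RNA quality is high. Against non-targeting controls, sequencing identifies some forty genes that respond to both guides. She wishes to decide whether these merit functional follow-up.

In Cas13d expression data, the amount of bystander cleavage depends on how much target is present to activate the enzyme. Against abundant transcripts, particularly the top 5%, DjCas13d can alter hundreds of genes while leaving rRNA apparently intact. For those targets hfCas13d is preferable, since it offers broadly similar knockdown with much less disturbance.

Here, however, the target is present at only 2 transcripts per million. So scarce an RNA activates little enzyme, and either variant is considered acceptable for weakly expressed targets. The investigator was reasonable to take the more effective one, and she need not repeat the experiment with hfCas13d.

The standard analysis applies. She compares each guide with the non-targeting control, controls the false discovery rate, and retains genes that move in the same direction with both guides. She then ranks them by effect size and takes the leading candidates into routine validation.

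Experience varies between laboratories, and no safe abundance threshold has been fixed. As a simple check, she can confirm in her existing reads that the Cas13d transcript did not fall in targeted samples.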